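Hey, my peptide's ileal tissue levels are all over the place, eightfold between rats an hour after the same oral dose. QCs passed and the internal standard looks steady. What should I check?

My best bet is variable transit combined with luminal peptide left on the tissue. At one hour the dose is just reaching the ileum in some rats, and a trace of contents can swamp true tissue levels. Your QCs and internal standard make the LC-MS an unlikely cause.

Next time, take the same segment, say 5 cm ending 2 cm above the caecum. Collect its contents, open it, wash three times in ice-cold saline, blot, weigh and snap-freeze. Assay the contents and final wash, plus stomach and caecal contents. A peptide-rich final wash suggests carryover, while low tissue levels with the dose still upstream indicate transit. Co-dosing 70 kDa FITC-dextran helps track both. Standardise fasting (4 to 6 hours), gavage volume (5 mL/kg) and formulation mixing, and stagger doses to keep collection times exact.

The other candidates are degradation after collection and uneven homogenisation, both of which spiked QCs can miss. Freeze within a couple of minutes and homogenise the whole segment in cold acidified solvent. For now, re-extract replicate aliquots from your highest and lowest rats, since disagreement points to preparation, and plot levels against time to freezing.

If the spread persists, sample at 0.5, 1, 2 and 4 hours, or dose a ligated ileal loop to remove transit altogether.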